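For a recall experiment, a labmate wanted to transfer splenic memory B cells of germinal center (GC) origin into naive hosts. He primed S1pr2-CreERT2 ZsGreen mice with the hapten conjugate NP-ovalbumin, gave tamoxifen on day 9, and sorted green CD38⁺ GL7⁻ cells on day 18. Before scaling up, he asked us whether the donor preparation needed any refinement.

Most people would first add antigen bait, yet that can enrich GC-independent memory. This driver labels those cells' activated precursors too, potentially contributing half the sort. Later tamoxifen leaves the mixture intact, and excluding IgM⁺ and IgD⁺ cells wastes much authentic GC memory. He should track divisions using Vav-tTA with tetO-H2B-mCherry, supply doxycycline for six days from day 6, and transfer green memory cells with GC-level mCherry. Findings are inconsistent across laboratories, and hapten binding may differ, so he should first verify that these cells are more mutated than their bright counterparts.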